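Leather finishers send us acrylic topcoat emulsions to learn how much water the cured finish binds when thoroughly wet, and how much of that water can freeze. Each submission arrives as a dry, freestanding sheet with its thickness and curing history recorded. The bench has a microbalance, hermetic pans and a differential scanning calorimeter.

1. **Weigh dry pieces and submerge them in plenty of deionized water for a week.** Water penetrates slowly. Wetting them in the pan and scanning promptly can understate bound water by up to half and leave no freezing bound peak, despite thermal cycling.
2. **Weigh spare pieces daily.** The week rests on a few related acrylics, so your finish may need longer. If mass keeps rising, quote the soak time with every result.
3. **Seal a wet piece hermetically.** This preserves its total water, which is loaded mass minus dry mass.
4. **Heat, cool and heat between −60 and 60 °C at 5 °C/min, then measure the next cooling.** Melting would merge the two freezable populations.
5. **Divide peak heats by a stated crystallization enthalpy.** This gives free water near −20 °C and freezing bound water around −40 to −50 °C. Subtract free from total water for total bound water, and divide by dry mass.
6. **Extend the soak if the colder peak is absent.** Water may still be working its way inside.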